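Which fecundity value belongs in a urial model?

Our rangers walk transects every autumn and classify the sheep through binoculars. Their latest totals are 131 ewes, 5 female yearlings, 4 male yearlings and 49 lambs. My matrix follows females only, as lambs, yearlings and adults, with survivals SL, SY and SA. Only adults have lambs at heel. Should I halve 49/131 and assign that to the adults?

That probably underestimates recruitment, because observers often log an unknown share of both yearling sexes as ewes, even with separate columns available. Pool them, giving R = 49/140 = 0.35 whichever way they were logged.

Then undo the dilution with the top row [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using R for the autumn you are projecting to. Today's lambs will be nonbreeding yearlings in that denominator, and doubling them restores the males your model omits. This assumes that rangers encounter both yearling sexes equally.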